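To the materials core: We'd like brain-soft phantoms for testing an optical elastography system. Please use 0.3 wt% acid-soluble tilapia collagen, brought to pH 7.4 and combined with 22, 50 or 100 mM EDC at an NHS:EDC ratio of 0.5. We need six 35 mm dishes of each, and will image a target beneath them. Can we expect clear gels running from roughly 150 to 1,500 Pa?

Thanks for the details. Your request takes expected values from one formulation and adds standard steps from others. A calibration belongs to the conditions under which it was made, so even ordinary substitutions can leave the doses looking right while the properties change.

Your range applies to unneutralized collagen with much less NHS. Bringing it to pH 7.4 favours fibrils, so you risk haze over the target. Separately, at a ratio of 0.5, the directly crosslinked gel no longer stiffens linearly with EDC, an effect that remains unexplained. We couldn't predict the moduli with both changes, and you might mistake an off-target phantom for instrument error.

We propose keeping the collagen in pH 3 HCl, omitting the neutralizing buffer, and lowering the ratio to 0.1. Your three EDC levels would then take 2.2, 5 and 10 mM NHS, at matched salt. Mixed on ice and set overnight at 25 °C, they should give transparent gels about 1.5 mm thick, near 145, 780 and 1,490 Pa. As collagen lots differ, we'll run companion gels on the rheometer and send you those values as your reference.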